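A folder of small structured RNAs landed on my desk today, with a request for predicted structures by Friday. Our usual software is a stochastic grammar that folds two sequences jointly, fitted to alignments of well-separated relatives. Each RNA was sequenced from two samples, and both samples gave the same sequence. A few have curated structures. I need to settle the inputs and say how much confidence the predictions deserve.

Most people would load both copies and quote the single-sequence grammar's accuracy, reasoning that a duplicate can do no harm. But this model may treat every unchanged position as evidence for a helix, a habit apparently learned from relatives whose stems were better conserved than their loops. I would probably find no more real pairs, while the share of my predicted pairs that are right could slip by something approaching ten points.

My first job is therefore a homolog search, aiming for roughly 55–80% identity. Any RNA left with only its twin gets folded alone.

Since this behavior is not established for every grammar, I'll test ours on the curated RNAs. With both grammars trained on one structure set, I'll score each target folded singly, beside its twin, and beside a diverged relative. I'll record correct/reference pairs as sensitivity and correct/predicted pairs as positive predictive value. Steady sensitivity with lower predictive value in the twin runs would confirm surplus pairing. Those runs will appear in Friday's report only as controls.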